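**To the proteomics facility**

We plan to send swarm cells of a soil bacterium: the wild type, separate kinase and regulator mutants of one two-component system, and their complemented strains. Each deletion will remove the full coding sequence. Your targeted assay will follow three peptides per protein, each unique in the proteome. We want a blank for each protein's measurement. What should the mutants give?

**Reply**

Related kinases and regulators could share peptides, but yours are unique.

Each mutant keeps half of a partnership, and such survivors can disturb a cell. They possibly explain why two single mutants can share a swarming defect that the double lacks, making a dispensable system appear necessary.

That may happen in your strains, but it only misleads someone inferring the system's role from their behaviour. A blank just has to lack the measured protein, and no activity of the surviving partner can produce a protein whose gene is gone.

Expect background for the kinase peptides in the kinase mutant, and for the regulator peptides in the regulator mutant. Send the five strains as planned, and we'll use each deletion as the blank for its own protein.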